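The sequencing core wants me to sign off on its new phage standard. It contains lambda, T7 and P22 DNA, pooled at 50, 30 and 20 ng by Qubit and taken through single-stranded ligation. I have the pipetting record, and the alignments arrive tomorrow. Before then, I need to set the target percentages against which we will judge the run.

Is there any reason to distrust these masses? There would be with glucosylated, hydroxymethylated DNA like T4's, which Qubit seems to undermeasure about threefold. The unintended extra survives ligation fairly well, giving roughly two to three and a half times the planned share, although multiple displacement amplification loses most of it. But none of my three phages carries that modification, and routine host methylation is no reason to adjust anything. I will divide each mass by the 100 ng total and use 50%, 30% and 20% as the targets.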